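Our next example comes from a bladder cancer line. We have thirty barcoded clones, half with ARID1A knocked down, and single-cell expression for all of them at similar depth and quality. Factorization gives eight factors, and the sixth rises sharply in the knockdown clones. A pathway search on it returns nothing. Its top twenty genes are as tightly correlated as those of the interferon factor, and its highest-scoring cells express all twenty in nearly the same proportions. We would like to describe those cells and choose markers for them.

Ordinarily we read a factor as a program that its cells share, and the weakness of that habit is that factorization never guarantees sharing. After a chromatin regulator is lost, each cell may switch on its own scattering of genes, and the algorithm can sweep them into a single factor. You would then see no enrichment together with weak coexpression. In that event, you would compare cell similarity and the link to clone dispersion against factors from shuffled data before naming anything.

But look at what we have. These twenty genes move together as tightly as our interferon genes, and the top cells all express them in the same pattern. Cells that each activated a different subset could not give us that. The empty pathway search tells us only that the databases contain no matching set.

So we proceed in the normal way. Call factor six a coexpressed program of unknown function, and name it after its leading genes. Choose markers that are well detected and specific to its high-usage cells, and confirm them by staining.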